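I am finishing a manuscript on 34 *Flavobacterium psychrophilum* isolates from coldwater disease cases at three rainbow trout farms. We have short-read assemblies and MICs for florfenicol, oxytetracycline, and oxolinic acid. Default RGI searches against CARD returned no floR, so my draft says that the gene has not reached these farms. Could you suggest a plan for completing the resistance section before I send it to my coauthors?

Hold that sentence, because your number of carriers is still unknown. In this species, a florfenicol-resistant isolate can carry a full-length floR that matches the reference protein at 99% and still falls just short of CARD's bitscore cutoff. RGI then classes it as Loose and prints nothing about it by default.

First, send all 34 assemblies back through `rgi main` with `--include_loose`. The shortcut `--include_nudge` promotes matches from 95% identity upward, but it never checks length.

Second, disregard the category labels and select protein homolog hits with identity of 80% or higher and length between 80% and 120% of the reference. Make sure each alignment spans most of that reference.

Third, test those unvalidated limits by ordering the hits by identity. Expect on the order of a hundred weak matches per genome, with any true floR standing well above them. Look individually at intermediate matches and wherever `Best_Hit_Bitscore` sits slightly below `Pass_Bitscore`.

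Fourth, run ResFinder on the whole collection, and keep matches below 100% identity.

Fifth, call a gene present when it is intact and both searches support it, using direct alignment for any dispute. Check for nearby mobility genes and for GC content far from the genome's roughly 33%, since both point to acquisition.

Sixth, line the calls up with your MICs. Where resistance remains unexplained, go through the annotations and accessory genes, and present any putative transporters only as candidates. Oxolinic acid needs a separate look at gyrA mutations.

If floR still does not appear, write that it was "not detected" in these isolates, and specify software versions, database versions, and thresholds. If it does, avoid claiming proven function, since floR and resistance can each occur without the other. The evidence on such misses is narrow and cutoffs change, so try your pipeline on a known carrier of the variant if one is available.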